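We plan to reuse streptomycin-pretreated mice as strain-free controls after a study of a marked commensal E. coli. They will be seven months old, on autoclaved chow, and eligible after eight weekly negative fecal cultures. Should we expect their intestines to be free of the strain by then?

You would be certifying absence with a test that needs more than presence. Such tests miss whatever fails the added requirement. In flies, a recombination reporter inside a native gene can stay dark, possibly because the cell silences that gene, so darkness cannot exclude recombination.

Your added requirement is shedding, and your controls could be carriers. Gut contents can hold 10 to 100 times the fecal detection limit after 7 to 12 negative weeks. Why is unknown, and the evidence comes from one background.

Use unexposed mice as controls. To establish what the original animals carry, necropsy them at a common endpoint, including the fecal-negative ones. Selectively plate weighed contents of the proximal small intestine, ileum, cecum and colon separately, and report each segment's count and detection limit.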